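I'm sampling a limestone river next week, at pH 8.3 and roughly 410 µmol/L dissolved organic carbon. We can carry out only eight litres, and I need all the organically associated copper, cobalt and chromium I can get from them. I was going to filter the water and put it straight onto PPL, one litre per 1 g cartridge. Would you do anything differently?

Loading straight from the filter protects complexes from acid, but most are charged and run through the cartridge. Lower your filtrate to pH 2 with trace-metal-grade HCl first, and rinse with 0.01 M HCl after loading. Retaining about four times as much organic matter more than repays the metal lost by dissociation. Copper should roughly double, cobalt quadruple and chromium rise tens of times. Your river may differ, so run two litres unacidified for comparison, with blanks. Use those extracts for any questions about intact complexes.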